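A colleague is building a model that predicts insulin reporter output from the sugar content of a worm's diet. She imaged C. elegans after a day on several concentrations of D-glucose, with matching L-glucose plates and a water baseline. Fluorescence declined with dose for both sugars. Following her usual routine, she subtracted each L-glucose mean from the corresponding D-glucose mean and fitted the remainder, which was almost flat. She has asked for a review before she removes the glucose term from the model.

The glucose term should stay for now. Her subtraction isolates the response specific to the D form, which may be only a small part of the response to glucose. Although worms do not metabolize L-glucose, it has the same chemical reactivity and can be biologically active. Anything the two sugars both do vanishes in the subtraction, so even a strong glucose response can leave a flat line. A model that assigned the decline to osmolarity might then wrongly predict it for every solute.

The existing images cannot settle this. I recommend the following work.

First, repeat the series with water (W), D-glucose (D), L-glucose (L) and sorbitol (S) in parallel, matching molarity at every dose. Sorbitol is the essential addition, because it supplies osmotic load without being a reducing sugar. Expose L4 larvae for 24 hours to limit developmental differences, and replicate on separate days.

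Second, split the mean change at each dose:

D − W = (S − W) + (L − S) + (D − L).

If effects add, the terms represent osmolarity, nonosmotic activity common to both glucoses, and D-specific activity. She has fitted only the last. The model's glucose term should be fitted to D − S, the sum of the last two.

Third, put confidence intervals on all these contrasts. Each glucose must be compared directly with sorbitol, since sorbitol could fail to differ from water through noise alone. If both lower the signal beyond sorbitol, retain a glucose term. If all three solutes agree within usefully narrow limits, an osmotic term is probably enough. If sorbitol is inconclusive, add a chemically unrelated osmolyte.

Finally, repeat all four conditions on killed bacteria, because live food can consume D-glucose and sorbitol. The model's documentation should state that it assumes additivity and comparable osmotic loads, and that its terms identify no molecular mechanism.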